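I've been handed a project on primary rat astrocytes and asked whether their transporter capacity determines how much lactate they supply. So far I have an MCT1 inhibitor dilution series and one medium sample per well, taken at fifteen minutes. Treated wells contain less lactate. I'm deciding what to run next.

These readings arise from permeability multiplied by a gradient, and trapped lactate steepens that gradient, so release may recover. It doesn't in every lab or cell type, so I must test astrocytes themselves.

I'll follow output for 16 hours and plot late slopes against permeability, measured by lactate washout as intrinsic buffering capacity times the initial rate of intracellular pH rise, divided by [H⁺]in[lactate]in. I'll also monitor intracellular pH during treatment, because slight acidification independently brakes glycolysis. Preserved output would indicate compensation, while proportional losses at stable pH would support export limitation.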